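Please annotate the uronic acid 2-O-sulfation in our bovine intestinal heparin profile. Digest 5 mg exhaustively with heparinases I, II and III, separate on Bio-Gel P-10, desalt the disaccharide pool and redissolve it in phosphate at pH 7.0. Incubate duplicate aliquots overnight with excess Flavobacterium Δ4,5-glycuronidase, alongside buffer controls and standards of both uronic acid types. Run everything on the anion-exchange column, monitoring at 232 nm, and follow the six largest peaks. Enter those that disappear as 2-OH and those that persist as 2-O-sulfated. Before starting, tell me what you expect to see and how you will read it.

I expect the largest peak, ΔUA2S-GlcNS6S, to persist, along with ΔUA2S-GlcNS, which should be prominent in bovine intestinal heparin. ΔUA-GlcNS6S, ΔUA-GlcNS and ΔUA-GlcNAc should disappear. I am less sure of the sixth peak, which could be either type. The glycuronidase releases unsaturated uronic acid only when its 2-position is unsulfated, and the released sugar opens to a keto acid with little absorbance at 232 nm. The remaining glucosamine is essentially invisible too, so I do not expect products to masquerade as surviving peaks.

Could a sulfated disaccharide vanish anyway? Flavobacterium also makes a 2-O-sulfatase, and a trace acting overnight could turn it into a substrate. However, the 2-O-sulfated standard would then shrink too, so the design already exposes that risk. Likewise, inactive enzyme would leave the 2-OH standard standing. Chemical loss of sulfate is unlikely at pH 7.0, and the buffer controls would reveal it or any other decay during incubation.

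Further upstream, resistant tetrasaccharides, including those bearing 3-O-sulfate, leave with the larger P-10 fractions, and desalting may lose some of the least charged disaccharides. Those losses could alter proportions, but they would not change the sulfation of a peak I do recover. The lyases also erase the distinction between iduronic and glucuronic acid, which this annotation does not require. Coelution of the two types should show itself as a reproducible partial loss.

I will go ahead as written. Provided the 2-OH standard disappears and the sulfated standard holds, I will enter peaks lost in both duplicates as 2-OH and those retaining their buffer-control area as 2-O-sulfated, leaving any partly reduced peak unassigned. Most likely two or three of the six will remain, carrying most of the original absorbance.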